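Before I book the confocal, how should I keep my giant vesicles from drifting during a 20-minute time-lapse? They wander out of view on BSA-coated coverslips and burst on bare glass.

Tether them with biotin and streptavidin. Include 0.1 to 0.5 mol% biotin-PEG-lipid in the vesicles. Coat the coverslip for 20 minutes with 1 mg/mL BSA containing about 10% biotin-BSA, rinse, add 0.05 mg/mL streptavidin for 10 minutes, and rinse thoroughly. If the vesicles flatten or burst, reduce the biotin-BSA.

Grow them in about 200 mM sucrose, dilute into osmotically matched glucose, and allow 15 minutes for settling. Seal the chamber, since evaporation drives much of the drift. Settling and sealing alone may be enough for your existing batch. Otherwise, 0.25 to 0.5% low-melting agarose holds them, though it slows delivery of anything you add.

Try a 20-minute run on a widefield microscope before booking.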